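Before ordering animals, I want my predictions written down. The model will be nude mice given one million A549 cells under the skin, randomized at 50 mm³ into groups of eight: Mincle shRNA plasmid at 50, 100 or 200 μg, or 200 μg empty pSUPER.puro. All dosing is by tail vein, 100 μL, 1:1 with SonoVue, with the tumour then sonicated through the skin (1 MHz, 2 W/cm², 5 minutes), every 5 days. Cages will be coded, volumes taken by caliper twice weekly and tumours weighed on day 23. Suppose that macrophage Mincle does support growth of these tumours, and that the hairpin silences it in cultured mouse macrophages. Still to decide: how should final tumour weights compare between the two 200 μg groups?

Ultrasound makes circulating microbubbles oscillate and collapse, briefly permeabilizing nearby vessels and cell membranes, so plasmid uptake is favoured in the sonicated tumour. Expression is transient, which is why dosing repeats every five days. Nude mice lack mature T cells but retain macrophages, so the hairpin's target cells will be present.

Could delivery itself change growth? Five minutes at 2 W/cm² may warm the tissue, cavitation can damage vessels, and bacterial DNA can stimulate innate immunity. To separate the two 200 μg groups, though, these effects would have to differ between them. Both get the same DNA mass, backbone, bubble dose and sonication on the same schedule, starting from the same tumour size. Any slowing from the procedure is therefore already built into the empty-vector baseline, and coded cages keep handling and measurement even.

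**Prediction:** day 23 tumours will weigh less on average with 200 μg Mincle shRNA than with 200 μg empty pSUPER.puro. Caliper curves should start together and diverge over successive doses. Only some macrophages will be transfected, so I expect slower growth with tumours still present, and the culture result cannot tell me the size of the gap. The 50 and 100 μg groups will probably fall in between, although neighbouring doses may overlap with eight mice each.

Final weight in the two 200 μg groups will be the primary comparison.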